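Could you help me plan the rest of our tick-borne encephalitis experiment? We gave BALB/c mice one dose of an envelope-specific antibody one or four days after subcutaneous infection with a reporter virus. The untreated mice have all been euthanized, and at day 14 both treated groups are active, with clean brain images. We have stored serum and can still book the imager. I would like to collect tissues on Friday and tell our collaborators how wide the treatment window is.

Move Friday's collection back by several months. A single dose sometimes only stalls a neurotropic infection, even in normal mice. Rebound can come two to three weeks after dosing, with deaths beyond two months, so today's count could exaggerate your window.

1. Continue scanning the injection site, spine and brain, treating rising brain signal as a warning of illness.
2. Judge each dosing day by its final survival, and confirm that your times span neuroinvasion. Earlier is usually better, with only weak evidence otherwise, but small groups rank poorly.
3. Obtain the half-life from serial sera, then calculate the fraction remaining as 0.5^(days since dosing/half-life). Even half may not prevent rebound.
4. Next round, add treated mice without adaptive immunity to measure delay alone, and an equally neutralizing Fc-disabled antibody to test effector dependence.
5. Finish with quantitative RT-PCR, since scans miss low burdens.

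The relapse timings come mainly from lyssaviruses and vary by lab, so check them for your virus. Redosing or vaccination may change them, and human prophylaxis should never wait.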